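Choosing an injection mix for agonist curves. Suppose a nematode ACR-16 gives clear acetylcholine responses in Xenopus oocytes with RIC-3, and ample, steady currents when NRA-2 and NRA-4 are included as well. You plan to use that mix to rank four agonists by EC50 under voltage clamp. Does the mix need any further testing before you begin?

No. Separate helper tests matter when a receptor gives little or no current with RIC-3, because a mixture can hide a member that works. Brugia malayi ACR-16, for example, responds weakly with NRA-2 added, and less when NRA-4 joins it. In that situation, you would try each candidate singly as well as pooled before rejecting any.

Your receptor already works, and the pair supplies all the current you need. Finding a better single helper would not change the job. Keep the same mix for all four agonists and record the curves.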